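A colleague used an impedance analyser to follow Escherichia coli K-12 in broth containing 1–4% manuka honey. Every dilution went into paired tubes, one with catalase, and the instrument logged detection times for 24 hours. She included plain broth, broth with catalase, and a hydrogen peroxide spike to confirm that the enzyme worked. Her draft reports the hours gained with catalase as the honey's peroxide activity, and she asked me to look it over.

Detection time is a good readout, because dilute manuka mainly lengthens lag. The attribution needs another control, however. Catalase can also weaken inhibition by methylglyoxal (MGO), which manuka contains, so some of those hours may have been wrongly credited to the honey's peroxide. None of her tubes could reveal this.

She should rerun the assay alongside artificial honey made to her sample's MGO content, diluted identically, with and without catalase, plus a sugar-only control. Each delay is the detection time minus that of broth with the same catalase treatment. Tubes still undetected at 24 hours are reported as such and excluded from subtraction.

At each dilution, let P be the delay catalase removes from real honey and R the delay it removes from the MGO preparation. The peroxide share lies roughly between P − R and P, each divided by the honey's delay without catalase. Unless P exceeds R beyond replicate error, peroxide has not been shown to contribute. This adjustment is unvalidated and assumes additive delays, so she should also measure peroxide directly in diluted honey.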